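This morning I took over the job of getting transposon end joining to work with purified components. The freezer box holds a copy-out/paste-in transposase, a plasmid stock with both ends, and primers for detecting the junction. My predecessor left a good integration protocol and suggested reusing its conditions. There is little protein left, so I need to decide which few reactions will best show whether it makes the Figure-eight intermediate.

My instinct is to use the stock uncut, since supercoiling helps other transposases pair their ends. But joining and integration can have opposite preferences, and supercoiled donor could leave me with a false negative. So the restriction digest comes first: I will make one backbone cut, clear of the ends and flanking DNA, before transposase touches it. A later digest cannot restore missed chemistry. Equal supercoiled donor goes in a second tube, because this behavior is established for just one enzyme. I will read both by junction PCR before spending protein on metals or temperature.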